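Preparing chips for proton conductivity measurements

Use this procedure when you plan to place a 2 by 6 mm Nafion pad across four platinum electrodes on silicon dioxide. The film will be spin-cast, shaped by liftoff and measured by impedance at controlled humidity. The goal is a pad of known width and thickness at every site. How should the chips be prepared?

Conductivity values come from the film's resistance and dimensions, so they depend on the shape that liftoff leaves behind.

1. Pattern the openings in 15–20 µm of AZ 4620. This is the key choice. Ordinary 1–2 µm resist looks sufficient for a submicrometer film, but much thicker resist helps Nafion lift off properly, on admittedly anecdotal grounds.
2. Dilute Nafion with 2-propanol to 0.83%, spin at 750–1000 rpm for 3–10 seconds, and cure for 20 minutes at 120 °C. These starting conditions give about 60–420 nm.
3. Examine the resist, because it must remain intact to define the pad.
4. Strip it and confirm complete, attached pads with bare gaps, since tears and bridges change the current path.
5. Measure the width and thickness, which both enter the calculation.

Why does the extra height help? The cause is unknown. Tall walls may separate the pads during drying, or thick resist may just tolerate 2-propanol better. You need not resolve that to proceed. Test thinner layers alongside it first if it requires extensive development or sacrifices needed resolution, and otherwise use 15–20 µm.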